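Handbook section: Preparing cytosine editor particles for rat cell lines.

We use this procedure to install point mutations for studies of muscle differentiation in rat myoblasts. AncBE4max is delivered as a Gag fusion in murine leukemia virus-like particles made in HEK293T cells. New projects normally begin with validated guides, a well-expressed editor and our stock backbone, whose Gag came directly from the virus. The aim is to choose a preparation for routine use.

1. Replace the fusion's Gag with a human-codon-optimized version encoding identical amino acids. This matters most, because native Gag codons can limit the attached editor's supply even in a backbone that works with other cargo. Choose human codons because translation happens in the producers.
2. Keep every other fusion element and the Gag-Pol helper unchanged, so that differences have one cause.
3. Produce both versions together to limit batch effects. Use 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.
4. Determine Cas9-to-p30 ratios by ELISA, because capsid measurements also count empty particles. Editor content may roughly double.
5. Run dose curves and compare several sites at a matched dose. Gains vary by site and are not established for rat cells.
6. Adopt the recoded version if cargo and editing both increase, since supply was then limiting. If cargo is unchanged, check expression and the fusion-to-helper ratio. If only cargo increases, examine guide loading, release, repair and deamination.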